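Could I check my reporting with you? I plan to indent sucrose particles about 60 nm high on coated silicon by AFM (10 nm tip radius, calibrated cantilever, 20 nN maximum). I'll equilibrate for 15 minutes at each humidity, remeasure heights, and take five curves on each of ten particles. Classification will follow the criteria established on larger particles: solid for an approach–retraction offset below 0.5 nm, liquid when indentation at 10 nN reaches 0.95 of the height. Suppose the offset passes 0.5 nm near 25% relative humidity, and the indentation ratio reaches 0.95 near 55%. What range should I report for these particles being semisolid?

What catches my eye is the 60 nm height, because the liquid criterion depends on how far the tip has to travel. At 10 nN it needs to sink only 57 nm here, whereas a particle several times taller would have to be softer to reach the same ratio. The rigid silicon pushes the other way, resisting the last part of the indentation.

How far could that move the boundary? Sucrose viscosity falls very steeply in this region, roughly tenfold for every five or so percentage points of humidity. Even a severalfold change in the effective mechanical threshold would therefore shift the crossing by only a few points, against a window thirty points wide. The same steepness protects the lower boundary. Fifteen minutes is ample for water to penetrate particles this small, and remeasuring heights takes care of swelling.

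So I'd report them as semisolid from about 25% to about 55% relative humidity by these AFM criteria, giving the particle height, temperature, force, loading rate and spread across the ten particles.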